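In Drosophila, strong RNAi knockdown and somatic CRISPR (cutting a gene in body tissues) against the gene pkm both leave adults stuck in their food, a phenotype absent from germline nulls, which inherit a disabled gene. Treating the methods' agreement as proof would declare pkm necessary for movement, although flies manage without it.

The likely explanation is separate artifacts that look alike, such as unintended effects on other genes. Alternatively, the defect could be real, with nulls compensating for the missing gene. Either way, test a null before claiming a requirement.

1. Obtain or make two independent nulls, confirmed by sequencing. One workable recipe is germline CRISPR with four guides, keeping frameshifting deletions. This takes several generations.

2. Score nulls beside the reagent crosses and driver-only controls at the same temperature. Inverting vials before adults emerge lets you count immobile flies that would otherwise vanish into the food.

3. If nulls share the phenotype, claim a requirement, ideally after rescuing it by restoring the gene. If they look normal, report the gene as dispensable for that trait under those conditions, though subtle functions may remain.

4. To explain a mismatch, run each reagent in null and wild-type backgrounds, counting only true nulls in the former, and compare each with its reagent-free siblings. A phenotype that persists without a functional target is an artifact. This is the case for the lethality of the pkm RNAi line from the KK library, but each result speaks only for that reagent. Disappearance suggests compensation or, for CRISPR, a side effect of cutting at sites the null has lost.

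The stuck phenotype from RNAi appears with GD library lines driven throughout the body at 29°C with extra Dicer-2, an enzyme that boosts RNAi. Under those conditions, it also appears for the related gene Wall, whose nulls look normal. Somatic CRISPR against Wall produces no detectable phenotype, so the misleading agreement is absent there. Milder RNAi causes fewer problems but is no guarantee, since the KK line against Wall kills even at 25°C without extra Dicer-2.

How often agreement misleads for other genes, libraries or animals isn't established. Check a null there too.

Agreement is reasonable support when a verified, rescued null already shows the same phenotype. Direct counts suffice if you only need to know whether a cross yields usable adults. Otherwise, report that the reagents produce the phenotype, and withhold the claim of a requirement until a null confirms it.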